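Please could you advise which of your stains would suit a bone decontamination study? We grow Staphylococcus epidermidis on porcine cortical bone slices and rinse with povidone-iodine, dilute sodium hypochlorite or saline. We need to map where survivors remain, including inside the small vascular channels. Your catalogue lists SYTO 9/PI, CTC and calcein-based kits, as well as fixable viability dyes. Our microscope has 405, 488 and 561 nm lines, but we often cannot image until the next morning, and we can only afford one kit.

I would choose CTC. Respiring bacteria convert it to an insoluble red product that withstands fixation, so you can stain immediately and image next morning. SYTO 9/PI needs prompt imaging, free calcein binds bone mineral, and fixable amine-reactive dyes highlight dead cells and also label collagen.

1. Neutralize all groups with 1% sodium thiosulfate for 5 minutes, then rinse well, since leftover reductant may affect CTC.
2. Submerge in 2 to 5 mM CTC in saline with about 0.2% glucose for 60 minutes at 37 °C in the dark. Pilot this on untreated biofilm.
3. Fix in 4% formaldehyde for 30 minutes and store in PBS, dark, at 4 °C.
4. Counterstain with DAPI at 1 to 2 µg/mL if available. Image sequentially, using 405 nm for DAPI and 488 nm for CTC, collecting the latter at 600 to 660 nm.
5. Include untreated biofilm, killed biofilm and sterile bone given each rinse to establish background.

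You will only see a few tens of micrometers into bone, so split the slices after fixation to expose the channels. Scoring the backs before inoculation makes this easier.

Dormant or injured survivors can be CTC-negative, so confirm apparent clearance by sonicating and plating parallel unfixed slices, then incubating those slices in broth to check for regrowth.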